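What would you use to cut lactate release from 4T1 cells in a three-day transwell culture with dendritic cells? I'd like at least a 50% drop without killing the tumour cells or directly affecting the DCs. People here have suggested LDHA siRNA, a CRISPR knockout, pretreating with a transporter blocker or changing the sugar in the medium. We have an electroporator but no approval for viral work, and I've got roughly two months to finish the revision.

I'd knock out LDHA by electroporating Cas9 ribonucleoprotein and use the edited pool, which needs no virus and should take about a month.

1. Use two or three early-exon guides, alongside a non-targeting control.
2. Check protein, growth and lactate after 7 to 10 days. LDHB can sustain production, so order those guides now in case you miss 50%, although double knockouts grow more slowly.
3. Confirm the drop over 72 hours in your transwell medium, matching final tumour cell numbers.
4. Include a lactate add-back at matched pH to link DC changes to lactate.

LDHA siRNA is a quicker backup, but residual enzyme often keeps lactate high. Transporter blockers can wash out or reach the DCs. In some lines, lactate also builds up inside until it restores efflux past a partial block, so check 72-hour release if you try one. Replacing glucose with galactose changes DC metabolism too.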